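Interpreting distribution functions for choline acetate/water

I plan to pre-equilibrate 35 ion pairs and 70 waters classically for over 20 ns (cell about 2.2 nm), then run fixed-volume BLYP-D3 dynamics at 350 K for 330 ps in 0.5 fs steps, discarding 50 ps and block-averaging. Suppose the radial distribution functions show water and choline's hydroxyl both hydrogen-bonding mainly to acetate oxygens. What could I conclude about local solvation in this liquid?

Your distribution functions measure neighbour density relative to the bulk average, so a tall peak could exaggerate the importance of a scarce partner. Here, though, you have 70 acetate oxygens, 70 water oxygens and 35 hydroxyl oxygens. Without a preference, acetate would receive roughly 40% of the hydrogen bonds, and its peaks would resemble water's. Integrating the first peaks will give you the actual shares.

The simulation could also impose the arrangement. Your 280 ps of production may retain some memory of the classical structure, BLYP-D3 tends to overstructure hydrogen bonds, and 350 K loosens them. To reverse the result, however, these effects would have to overturn the substantial advantage of a charged carboxylate over a neutral oxygen as an acceptor. They are much more likely to alter peak heights and exchange rates. Long pre-equilibration and averaging over 175 donor hydrogens also help. The cell gives a sensible density of about 1.09 g/cm³, and its 1.1 nm half-width comfortably contains hydrogen bonds with oxygen separations near 0.27 nm.

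You can reasonably conclude that acetate is the dominant hydrogen-bond acceptor at this composition, with water and choline's hydroxyl sharing its first solvation shell and bonding less to each other or themselves. Water is thus largely incorporated into the ionic network, and direct choline–acetate contacts persist at two waters per ion pair. That qualitative picture should hold for the real liquid, while exact coordination numbers belong to this model at 350 K, and larger-scale organisation is beyond the cell's reach.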